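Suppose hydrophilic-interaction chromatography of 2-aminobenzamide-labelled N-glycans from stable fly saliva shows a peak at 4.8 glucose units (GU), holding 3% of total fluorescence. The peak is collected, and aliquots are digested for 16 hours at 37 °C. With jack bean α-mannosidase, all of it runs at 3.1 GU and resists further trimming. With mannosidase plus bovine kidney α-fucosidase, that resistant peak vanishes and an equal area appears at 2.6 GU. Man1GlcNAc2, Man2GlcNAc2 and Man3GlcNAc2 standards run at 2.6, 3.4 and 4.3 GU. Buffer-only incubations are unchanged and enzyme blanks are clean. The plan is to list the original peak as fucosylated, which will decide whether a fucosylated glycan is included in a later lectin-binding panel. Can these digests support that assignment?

The label sits on the reducing-end GlcNAc, so fluorescence follows the core as outer residues are removed. The starting peak lies 0.5 GU above Man3GlcNAc2, which suggests a core fucose but does not establish one.

Mannosidase lowers it by 1.7 GU, exactly the interval between the Man3 and Man1 standards, consistent with loss of two α-mannoses. The product, at 3.1 GU, retains the extra 0.5 GU. Incomplete digestion does not explain this, because Man2GlcNAc2 runs at 3.4 GU and the product resists further trimming.

Adding fucosidase removes the remaining increment and gives Man1GlcNAc2 at 2.6 GU. The equal area shows conversion of the resistant peak, with no appreciable loss of labelled material. Unchanged buffer incubations exclude spontaneous breakdown, and clean enzyme blanks exclude fluorescence introduced with the enzymes.

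A side activity in the fucosidase, such as hexosaminidase, could still remove a different residue without appearing in a blank. However, a terminal GlcNAc on one arm would protect the mannose beneath it. The mannosidase product would then be Man2GlcNAc2 plus GlcNAc, running above 3.4 GU, which does not fit 3.1 GU. The same argument excludes other sugar-capped arms. The size of the increment and its enzyme sensitivity thus both point to core fucose.

The 3% abundance does not weaken this reasoning. The peak was collected before digestion, so the products cannot come from more abundant glycans elsewhere in the profile. Any appreciable co-eluting oligomannose glycan would also have yielded a 2.6 GU peak with mannosidase alone, and none appeared.

The digests therefore support the assignment. List the peak as fucosylated, most consistent with core-fucosylated Man3GlcNAc2, and include a fucosylated glycan in the lectin panel as planned.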